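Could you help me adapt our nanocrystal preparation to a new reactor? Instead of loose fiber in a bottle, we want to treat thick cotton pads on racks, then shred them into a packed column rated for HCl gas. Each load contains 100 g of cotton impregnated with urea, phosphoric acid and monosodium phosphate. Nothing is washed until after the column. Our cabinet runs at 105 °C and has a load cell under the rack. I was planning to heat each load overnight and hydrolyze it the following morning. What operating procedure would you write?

Plan on about three days in the cabinet per load, and use the load cell to decide when it is finished. Overnight heating can leave the pads dry and white with most of their urea remaining. In a column, just as in a bottle, HCl gas will blacken undercured material almost instantly at room temperature, beyond recovery by washing.

1. For 100 g of dry cotton, use 30 g of phosphoric acid, 37 g of monosodium phosphate and 174 g of urea in water. These are anhydrous masses, totaling 341 g. Tare the rack and account for any liquid the pads do not absorb.

2. Heat at 105 °C with ventilation. A hotter cabinet would save time but degrade more cellulose.

3. Log mass divided by initial dry solids. Once the water has gone, expect a linear fall to roughly 36 hours and further loss from labile products to roughly 55 hours. Those times come from one formulation, and thick pads may take longer.

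4. Unload when the trace is nearly horizontal, near 0.49, or 167 g, plus a little retained ammonia. Slight surface browning is acceptable. Do not leave the pads indefinitely, because losing ammonia makes them acidic and browner.

5. Blend them and let them absorb about 6% moisture from the air.

6. Expose a small sample, including material from the pad centers. Urea residues appear to cause the blackening, but the mechanism and threshold are unknown. If the sample blackens, reheat the rest.

7. Pack the column and supply HCl at about 1.1 bar for four hours, with suitable containment and scrubbing. Phosphate consumes acid, so allow for roughly 20 to 30 g being retained, several times the uptake of plain cotton.

8. Purge the gas, suspend the solid and adjust to pH 6.5. If you will titrate, exchange out ammonium with 1 M HCl. Wash to below 50 µS/cm and microfluidize. Confirm any titrated charge by elemental analysis.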